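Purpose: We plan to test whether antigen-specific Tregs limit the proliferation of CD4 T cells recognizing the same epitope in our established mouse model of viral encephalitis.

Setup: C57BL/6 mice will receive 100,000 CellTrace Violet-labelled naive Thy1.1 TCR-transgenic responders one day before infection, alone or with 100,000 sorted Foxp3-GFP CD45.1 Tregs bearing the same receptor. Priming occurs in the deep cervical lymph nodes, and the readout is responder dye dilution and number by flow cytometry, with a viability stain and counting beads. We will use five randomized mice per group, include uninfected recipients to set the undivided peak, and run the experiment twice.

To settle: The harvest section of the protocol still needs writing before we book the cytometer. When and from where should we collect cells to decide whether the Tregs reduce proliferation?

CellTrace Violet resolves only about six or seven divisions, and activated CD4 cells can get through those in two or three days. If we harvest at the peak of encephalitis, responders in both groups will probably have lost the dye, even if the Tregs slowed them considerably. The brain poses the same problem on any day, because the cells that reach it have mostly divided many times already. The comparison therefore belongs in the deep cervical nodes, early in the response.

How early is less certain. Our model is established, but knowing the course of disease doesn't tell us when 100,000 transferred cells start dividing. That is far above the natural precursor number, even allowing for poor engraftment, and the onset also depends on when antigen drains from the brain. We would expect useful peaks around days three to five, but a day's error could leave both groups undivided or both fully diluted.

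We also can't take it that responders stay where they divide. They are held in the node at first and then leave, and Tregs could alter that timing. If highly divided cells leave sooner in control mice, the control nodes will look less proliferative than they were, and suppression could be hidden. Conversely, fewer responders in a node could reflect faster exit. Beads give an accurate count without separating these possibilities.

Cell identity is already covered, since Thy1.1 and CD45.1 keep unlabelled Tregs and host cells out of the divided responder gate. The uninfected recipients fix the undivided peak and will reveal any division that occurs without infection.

Could any single day give a dependable answer, then? The nodes offer the clearest dye peaks, but if Tregs delay both division and exit, the groups could change rank from one day to the next. Retention might dominate at one harvest and suppression at another. A pilot with responders alone would not reveal that, and one set of counts elsewhere could not distinguish late arrival from reduced expansion.

We will therefore harvest both groups on days three, four and five, with five mice per group per day in each run. From every mouse we will take the deep cervical nodes, spleen and perfused brain, and read absolute responder numbers and dye profiles across them together. More divided cells in the nodes with fewer elsewhere would suggest retention, so we would not take that as a failure to suppress. Less dye dilution with lower numbers across sites as the response develops would support reduced proliferation, provided the viability stain shows no excess death with Tregs.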